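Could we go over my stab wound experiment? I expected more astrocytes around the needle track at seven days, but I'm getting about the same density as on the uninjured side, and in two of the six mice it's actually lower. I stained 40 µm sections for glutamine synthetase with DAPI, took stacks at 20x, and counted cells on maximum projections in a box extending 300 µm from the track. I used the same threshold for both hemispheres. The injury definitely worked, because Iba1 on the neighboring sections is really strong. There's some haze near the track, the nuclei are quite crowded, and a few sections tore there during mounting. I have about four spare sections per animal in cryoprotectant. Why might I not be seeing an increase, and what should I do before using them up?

My best bet is the marker. Reactive astrocytes often downregulate glutamine synthetase, so they drop below your threshold. Haze and crowding also hide cells in projections, while tears shrink the countable area. The increase may be modest anyway, since much of gliosis is hypertrophy.

First, recount a few existing stacks slice by slice, in 50 µm bins from the track, dividing by intact tissue volume. If the counts rise, analysis is contributing.

Then stain one spare each from two mice for SOX9, GFAP and glutamine synthetase, mounting gently from buffer. SOX9/GFAP-positive cells with little glutamine synthetase would confirm marker loss.

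If that works, count SOX9 nuclei in 3D on two sections per mouse, keeping the rest in reserve. If SOX9 fails, try ALDH1L1.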